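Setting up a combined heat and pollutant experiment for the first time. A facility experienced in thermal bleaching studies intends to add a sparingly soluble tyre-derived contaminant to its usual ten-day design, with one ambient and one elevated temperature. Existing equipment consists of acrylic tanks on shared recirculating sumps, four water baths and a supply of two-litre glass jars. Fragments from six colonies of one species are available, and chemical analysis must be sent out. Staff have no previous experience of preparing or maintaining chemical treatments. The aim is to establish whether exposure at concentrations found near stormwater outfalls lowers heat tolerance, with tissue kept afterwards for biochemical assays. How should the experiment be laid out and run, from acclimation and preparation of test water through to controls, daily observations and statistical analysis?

I'd use independent glass jars in the baths, because acrylic and shared sumps absorb and spread contaminants. Assuming 6PPD-quinone:

1. Cross both temperatures with seawater, solvent control, and low and high doses, perhaps 0.2 and 2 µg/L, adjusted to local measurements. One fragment per colony per treatment needs 48 jars, randomised within two baths per temperature. If space is tight, drop the low dose.
2. Heal fragments for three weeks, then acclimate in jars for three days.
3. Meanwhile, run a coral-containing pilot, analysing water at 0 and 24 hours. Losses above 20% favour twice-daily renewal.
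4. Solvent-free dosing is preferable but difficult with this compound, so prepare methanol stocks in a fume hood and freeze in amber glass. Keep solvent equal and at most 20 µL/L, with none in seawater controls.
5. Renew daily with freshly dosed, temperature-matched water, controls first. Cover loosely and aerate through glass pipettes.
6. Follow your usual heat ramp, aiming for moderate bleaching so added harm shows.
7. Record temperature, salinity, oxygen, pH, colour, tissue loss and dark-adapted Fv/Fm daily. Also score ejected mesenterial filaments (digestive threads), which the solvent dimethylformamide can trigger in otherwise healthy-looking Montipora digitata. Methanol may differ, so compare both controls in the pilot and reduce solvent if it increases ejection. Send fresh and spent water, plus blanks, on three dates, agreeing bottles and holding times beforehand.
8. Snap-freeze fragments and store at −80 °C.
9. Fit a mixed model with temperature, dose and time interacting, and colony, bath and jar random. The temperature-by-dose terms test your question.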